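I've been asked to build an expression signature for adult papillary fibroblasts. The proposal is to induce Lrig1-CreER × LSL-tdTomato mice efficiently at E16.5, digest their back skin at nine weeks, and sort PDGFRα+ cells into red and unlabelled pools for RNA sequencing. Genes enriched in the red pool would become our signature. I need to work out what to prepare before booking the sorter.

I must first map the red cells in full-thickness sections, because digestion will erase their positions. In adults, this trace includes dermal sheath, reticular fibroblasts and occasional Sca1+ cells from the adipocyte layer. If I sort on colour alone, sheath genes could end up in a list called papillary.

I'll save skin from every donor and work out red PDGFRα+ cells over total PDGFRα+ cells in each compartment, with the sheath counted apart from reticular dermis. I also need about three never-induced mice of the same genotype, age and hair cycle stage. Only label above their level counts as a result of our pulse, and the reticular layer cannot supply that baseline.

Could antibodies narrow the sort? CD26 won't do it, since most telogen fibroblasts carry it, and Dlk1 protein is gone after birth. Sca1 can identify lower dermal cells, though removing them won't make the remainder purely papillary.

I'll describe the sorted pool as Lrig1-traced fibroblasts, attach the compartment counts, and propose anatomically dissected papillary dermis for the signature itself.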